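Dear colleague,

The steps by which we prepare to see a molecule sometimes turn it into another. RNA tagged with a propargyl group at adenosine's N3 position is 38 daltons heavier than untagged RNA, but after routine gel purification it is only 28 heavier. The modified ring probably opens and sheds a fragment. Anyone examining just the purified sample could credit the tagging reaction with something that the handling did. That brings me to your plan.

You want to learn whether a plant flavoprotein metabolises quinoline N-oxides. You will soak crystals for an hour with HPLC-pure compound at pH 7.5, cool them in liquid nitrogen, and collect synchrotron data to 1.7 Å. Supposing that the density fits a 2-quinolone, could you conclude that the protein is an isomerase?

You too would see the molecule only after a procedure capable of changing it, so that any change gets attributed to the earlier step. Your soak corresponds to the tagging, and data collection to the gel. You could end up giving the protein an activity that it lacks.

A quinoline N-oxide's oxygen can travel from nitrogen to carbon in a cryocooled crystal, probably because of the X-rays, although the evidence is slight. And unlike the RNA, your ligand would keep its mass, so weighing it won't help.

First confirm the oxygen's position in omit density, making sure that the ring isn't flipped. Then compare maps from early and late frames, if completeness allows. Growth with dose would implicate the beam, but no change would settle nothing, since conversion might be fast. Run chromatography on unexposed crystals against standards of both isomers. Deposit the quinolone if the map supports it, say that you added the N-oxide, and claim no catalysis from the structure alone.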